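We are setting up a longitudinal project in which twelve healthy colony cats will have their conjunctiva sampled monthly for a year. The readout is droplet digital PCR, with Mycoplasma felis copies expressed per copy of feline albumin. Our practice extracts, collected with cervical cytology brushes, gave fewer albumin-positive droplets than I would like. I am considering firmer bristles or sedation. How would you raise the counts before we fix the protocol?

Your droplets can only count DNA that makes it into the extract, and bristle firmness predicts that poorly. Move to a small flocked swab. Despite its softness, it typically recovers around five times as much host DNA from a healthy cat's conjunctiva, perhaps because it fits the sac and sheds its load more readily. Sedation is unlikely to close the gap, which persists under anaesthesia.

Support for this is limited to a narrow range of equipment, so add a baseline visit.

1. In cats with quiet eyes and negative infection tests, allocate the swab to a random side and the brush to the other.
2. Keep storage, extraction, elution volume and template volume the same.
3. Calculate log₂(swab albumin concentration/brush albumin concentration) for every cat.
4. If those values look normal, test their mean against zero with a t-test. Back-transform the mean and its confidence limits to obtain the yield ratio.

Then keep one device for the whole year, since switching midway could mimic a biological change. Higher albumin counts alone will not prove better Mycoplasma detection.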